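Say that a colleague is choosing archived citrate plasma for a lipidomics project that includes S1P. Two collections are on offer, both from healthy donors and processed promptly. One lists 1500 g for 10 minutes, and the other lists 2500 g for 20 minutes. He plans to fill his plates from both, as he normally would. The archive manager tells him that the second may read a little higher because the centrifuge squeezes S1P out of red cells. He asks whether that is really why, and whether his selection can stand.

That explanation is only a possibility. Red cell compression, longer contact with cells and warming are all candidates, and none has been demonstrated. The observation itself is that healthy citrate plasma reads slightly higher after a long, hard spin than after a moderate spin that removes most platelets.

The weakness in his plan is treating the collections as interchangeable. Laboratories get differing results, and the 1500 g collection could even read higher if it retained many platelets. He should first request any platelet counts taken before freezing.

To use both collections, he should reproduce their protocols on split fresh blood from several donors, measuring platelets and S1P. With low counts and matched dilution corrections, he can convert the hard-spin mean by multiplying it by exp(mean(ln(moderate/hard))). High counts would call for re-spinning separated plasma before freezing, and that opportunity has passed for archived tubes.

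If the counts are high or he cannot make the comparison, he should choose one collection, preferably with documented platelet removal, and compare samples within it without any factor.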